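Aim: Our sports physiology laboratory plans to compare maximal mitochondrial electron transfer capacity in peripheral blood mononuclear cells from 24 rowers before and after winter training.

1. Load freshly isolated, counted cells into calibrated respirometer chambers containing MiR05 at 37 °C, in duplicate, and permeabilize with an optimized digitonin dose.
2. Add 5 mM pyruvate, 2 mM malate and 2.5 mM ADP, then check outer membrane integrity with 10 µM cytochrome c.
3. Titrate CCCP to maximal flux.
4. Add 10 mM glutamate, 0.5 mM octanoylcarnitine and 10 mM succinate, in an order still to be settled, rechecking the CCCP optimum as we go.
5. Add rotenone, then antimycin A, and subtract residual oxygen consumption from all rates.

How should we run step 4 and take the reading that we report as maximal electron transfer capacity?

The rate at the end of step 3 is limited by what pyruvate and malate can supply, so I would not yet call it maximal. Glutamate broadens the NADH supply, and succinate should give the larger rise by feeding the quinone pool through complex II. Octanoylcarnitine adds another route, which makes it tempting to take the reading once everything is present.

That assumes an extra substrate can only help, and I doubt it is safe here. With complexes I and II already well supplied, fatty acid oxidation may add little. It also draws on free coenzyme A and can compete with pyruvate oxidation, while an amphiphilic acylcarnitine at 0.5 mM might disturb membranes in a sample with so little mitochondrial material. I therefore see a real risk that the last addition lowers flux, though I cannot say that it will. If training changes that response, a reading taken only at the end would distort the comparison.

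I am less worried by the other ways of underestimating capacity. Optimized digitonin should give substrates access, cytochrome c tests for outer membrane damage, and uncoupling removes the limit set by ATP synthesis. Rechecking CCCP allows for the optimum shifting as supply increases, and the inhibitors account for residual oxygen consumption. None of these, however, would recover a peak hidden by adding octanoylcarnitine before succinate. That makes me confident about the order, even though I am unsure of the size of any inhibition.

I would add glutamate, then succinate, retitrate CCCP in small steps and record a stable plateau. Only then would I add octanoylcarnitine, recheck CCCP and record a second plateau. For each chamber, I would report the higher of the two, corrected for residual consumption, as maximal electron transfer capacity with these substrates, and then average the duplicates. I would fix that rule for both visits and retain both plateau values, so that a fall after octanoylcarnitine cannot be mistaken for lost capacity.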